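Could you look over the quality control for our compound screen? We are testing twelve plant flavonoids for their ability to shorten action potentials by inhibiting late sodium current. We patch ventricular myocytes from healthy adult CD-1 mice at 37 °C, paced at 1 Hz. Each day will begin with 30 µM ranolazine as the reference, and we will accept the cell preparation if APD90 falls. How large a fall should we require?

Change the reference before setting a threshold, because that rule would reject good preparations. In mouse myocytes, 30 µM ranolazine tends to lengthen APD90 despite inhibiting late sodium current. The near absence of IKr does not prevent this, so other currents are presumably affected.

Use the more selective blocker eleclazine at 10 µM. It should shorten APD90 even in your healthy cells, whose basal late current seems large enough to matter.

First verify block with one-second steps from −120 to −20 mV, ten seconds apart. Subtract the trace recorded with N-methyl-D-glucamine replacing sodium, integrate over 350–800 ms, and normalize to capacitance.

Then pilot eleclazine against time-matched vehicle, expressing each response as 100 × (treated APD90 − baseline APD90)/baseline APD90. Choose a threshold that separates the two, since the existing evidence is too sparse to supply one. Track APD90 − APD25 as well, to catch effects confined to late repolarization.

Finally, put the flavonoids through voltage clamp too. Like ranolazine, any of them could block late current without shortening the action potential.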